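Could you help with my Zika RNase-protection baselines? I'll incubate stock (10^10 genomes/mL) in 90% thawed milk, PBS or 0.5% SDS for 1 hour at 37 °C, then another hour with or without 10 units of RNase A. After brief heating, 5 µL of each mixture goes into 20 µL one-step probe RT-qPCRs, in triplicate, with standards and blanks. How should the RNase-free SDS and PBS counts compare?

Let's start with what one-step RT-qPCR expects, which is RNA in water or a mild buffer. It relies on the sample leaving two enzymes folded and active. Protection assays normally ensure that by extracting the RNA, but we are heating the mixture and adding it directly.

So we follow the SDS. Putting 5 µL of 0.5% into a 20 µL reaction gives 0.125%. Taq is typically inhibited at roughly 0.01%, and reverse transcriptase is also sensitive. We are about tenfold over that, and heating does not remove detergent. The PBS sample contributes some salt, but should still amplify. Even with millions of genomes per reaction, inactive enzymes give us no signal, while clean standards and blanks look perfect.

Milk has a related problem. It would make up about 22% of the reaction, bringing calcium, protein, fat and its own RNases. Substantial signal loss is plausible, so we could not read a low milk count as particle destruction.

We also rely on digestion stopping before the particles open. RNase A survives brief heating, so it can destroy previously protected RNA once heat releases it. That leaves our RNase-free pair alone, but could make intact virus look unprotected in the treated tubes.

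Although the RNase-free SDS and PBS tubes should contain similar numbers of genomes, we should expect a strong PBS signal and an undetectable or drastically lower SDS count, caused by inhibition. To fix this, we stop every sample in guanidinium lysis buffer and purify the RNA, adding a control RNA after the lysis buffer to check recovery and inhibition. The two baselines should then roughly agree. A hundredfold dilution would bring SDS to about 0.001% in the reaction and confirm the diagnosis, but would not reliably solve the RNase carryover.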